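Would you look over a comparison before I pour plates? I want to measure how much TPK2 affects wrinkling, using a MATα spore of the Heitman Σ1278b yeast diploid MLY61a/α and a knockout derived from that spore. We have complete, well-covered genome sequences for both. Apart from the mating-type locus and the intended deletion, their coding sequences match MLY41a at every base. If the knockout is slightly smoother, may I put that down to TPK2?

You may. The usual worry with spores from MLY61a/α is that half receive a premature stop in RIM15, a T in place of G at position 1216. In haploids of this lineage, defective RIM15 magnifies the small loss of wrinkling from a TPK2 deletion, so one gene gets credit for the work of two. Your sequences already dispose of that worry. MLY41a has intact RIM15, and both your strains match it.

1. Grow several separate cultures of the knockout and its own parent spore. That parent is the right control because it shares the knockout's ploidy and mating type.
2. Spot equal numbers of cells on shared plates of yeast extract and peptone agar with 0.5% glucose.
3. Photograph the colonies on the sixth day and grade coded images.
4. Calculate the difference in mean grade, with an interval based on the separate cultures.

Expect a modest difference or none that you can see. Pour the plates, and record what you find as the effect of TPK2 deletion in this MATα strain.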